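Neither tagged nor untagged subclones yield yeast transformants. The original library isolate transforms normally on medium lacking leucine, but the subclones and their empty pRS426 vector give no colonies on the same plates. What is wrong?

You are using the wrong selection. pRS426 carries URA3, so it cannot support growth without leucine, whereas your library plasmid evidently carries LEU2.

1. Check that the host is a ura3 mutant, then repeat the transformation on synthetic complete medium lacking uracil but containing leucine. Include empty pRS426 and a no-DNA control, and expect colonies in two to three days at 30 °C, or longer at 25 °C for a temperature-sensitive strain.
2. If the host is Ura+, or URA3 already marks something else, move the inserts into pRS425, the LEU2 equivalent with the same polylinker.

For the later growth comparison, pair each plasmid with its own empty vector on the appropriate dropout medium. Using pRS425 would let you spot the subclones and library isolate on one selective plate.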